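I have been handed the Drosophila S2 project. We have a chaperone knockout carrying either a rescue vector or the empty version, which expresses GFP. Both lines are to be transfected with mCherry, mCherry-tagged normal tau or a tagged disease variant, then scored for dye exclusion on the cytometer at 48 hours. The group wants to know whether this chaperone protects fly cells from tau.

My first thought is to divide tau viability by mCherry viability. But that assumes mCherry costs both lines nothing. Cells short of a chaperone, and already making GFP, might die from any extra protein. Their denominator would shrink, tau would look mild, and the rescue would seem useless. Normal tau could mislead me in the same way.

So I need wells with reagent and no DNA for each line, ideally including wild-type and vector-free knockout cells. I will calculate V(construct)/V(reagent only), where V is the viable fraction, for all three constructs. The DNA-free wells cannot be gated on mCherry, so I will also check the answer with identical gates throughout, and inspect their raw viability.

If mCherry scores near one everywhere, I can divide by it. Otherwise I keep the reagent baseline and plot the controls beside tau. Control toxicity that vanishes on rescue would suggest protection from general expression stress. To blame the mutation, I need the variant to do worse than normal tau.

The evidence for this concern comes from one gene in fibroblasts, so these wells must tell me whether it applies to flies.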